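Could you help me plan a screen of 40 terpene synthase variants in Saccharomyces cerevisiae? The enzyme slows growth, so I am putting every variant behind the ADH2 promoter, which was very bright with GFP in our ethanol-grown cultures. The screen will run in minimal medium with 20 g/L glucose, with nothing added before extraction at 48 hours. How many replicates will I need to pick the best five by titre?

Your promoter was checked on ethanol alone, but your screen depends on expression after glucose exhaustion. In minimal medium, ADH2 can be roughly 30-fold weaker there, leaving titres too low to rank however much you replicate. Before cloning the library, try SSA1, which rises across the shift and peaks near 48 hours. HXT7 peaks nearer 24 hours. Support for SSA1 rests on limited reporter data, so follow all three with GFP in your screening medium, then test the best two with the parent enzyme. Use the winner's titre variability to set replication.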